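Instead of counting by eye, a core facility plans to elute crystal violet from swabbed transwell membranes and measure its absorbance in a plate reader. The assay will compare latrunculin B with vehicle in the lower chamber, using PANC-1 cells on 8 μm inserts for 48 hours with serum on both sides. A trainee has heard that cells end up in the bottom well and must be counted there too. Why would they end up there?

**1. What makes the cells leave the membrane?**

Cells hold on through focal adhesions linked to the cytoskeleton. In long assays with serum on both sides, PANC-1 cells cross and drop off. Disrupting actin fibers, vimentin networks and adhesions weakens their hold, so more fall. Latrunculin B disrupts actin and raises the floor count. That rise alone does not prove weaker anchoring, since a treatment may also increase crossing, or survival and growth on the floor.

**2. Does a plate reader avoid the problem?**

It does not. The eluted dye comes only from cells still on the membrane, exactly the ones a microscopist would count. Absorbance can stay level while cells accumulate below, so equal readings do not show that the drug is inactive.

**3. What should the facility add?**

It should save the lower plate, remove the medium, fix with 70% ethanol and wash twice with PBS. It should then count eight random floor fields at 100× and report them beside the absorbance, for drug and vehicle, across three independent experiments.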